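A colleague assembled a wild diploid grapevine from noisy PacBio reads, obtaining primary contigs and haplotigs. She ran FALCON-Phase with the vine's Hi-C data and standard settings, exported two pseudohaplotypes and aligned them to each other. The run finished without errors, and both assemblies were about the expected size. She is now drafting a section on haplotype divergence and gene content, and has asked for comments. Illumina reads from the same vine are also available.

The divergence may be understated. Default placement keeps only the aligned span of a haplotig, so ends carrying haplotype-specific sequence are discarded at mincing. Chaining cannot reach past the last match. Tens of megabases can go while the pseudohaplotypes still look a plausible size. I recommend the following.

1. Run Merqury on the input with the Illumina reads. Missing k-mers at half the homozygous depth represent absent heterozygous sequence. If these are plentiful, consider assembling the reads containing them with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. Apply purge_dups with cutoffs from the depth histogram, where short reads may give clearer peaks. Purge the resulting haplotigs again and rename them after their primaries. Note total length and k-mer completeness.

3. Make the essential change in the script that converts alignments to placements. Report every placed haplotig as starting at zero and ending at its full length, while still using the alignment to locate it on the primary. This is unnecessary only if her version loses little on these data.

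4. Redo placement and mincing. Check the minced total against primaries plus haplotigs, accounting separately for those left unplaced. Then map Hi-C reads and phase.

5. Export both formats. Keep pseudohaplotypes for scaffolding and annotation. Measure differences by aligning unzip-style haplotigs to the phased primary assembly. Her present comparison makes hemizygous or unassembled regions look homozygous, because primary sequence is copied wherever a haplotig is lacking.

6. Rerun Merqury on the two phases together, expecting almost no growth in the missing heterozygous peak. Examine duplicated k-mers and BUSCO genes within each phase. Slight extra duplication can occur with or without the change.

Any claimed gene absence also needs read depth and reads spanning the breakpoints, since fragmented contigs and incomplete haplotigs mimic loss. Evidence for the edit is slim, and these checks of retention do not prove that every end is correctly positioned or phased.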